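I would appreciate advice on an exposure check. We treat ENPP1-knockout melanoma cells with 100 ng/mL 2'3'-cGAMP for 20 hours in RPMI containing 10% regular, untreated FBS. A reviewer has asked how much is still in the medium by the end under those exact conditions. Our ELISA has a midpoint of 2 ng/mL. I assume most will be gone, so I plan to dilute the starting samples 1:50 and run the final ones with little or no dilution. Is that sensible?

Yes, your plan fits your medium. Predicting heavy loss goes wrong when cultures are kept in charcoal-stripped FBS, which can lack cGAMP-hydrolyzing activity. There, ENPP1-negative cells leave most of the dose intact, and barely diluted samples overshoot the curve. You use regular FBS, which brings its own soluble ENPP1. Knocking out the gene in your cells does nothing to that enzyme, so expect most of the cGAMP to disappear.

1. Set up the cultures exactly as in your original experiment, using the same serum lot if possible. Add matching wells of complete medium without cells.
2. Add cGAMP at 100 ng/mL and sample at once. Collect this and every later sample into an ENPP1 inhibitor on ice, so that hydrolysis does not continue in the tube. Keep inhibitor out of the cultures themselves, since it would change the exposure you want to report.
3. Sample again at 20 hours. Additional samples at two and six hours would show how quickly the exposure falls.
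4. Dilute the starting samples 1:50, since 100 divided by 2 is 50. Run the final samples neat and at 1:5, and any intermediate samples at 1:5 and 1:50. Prepare standards in matching medium and inhibitor to account for interference at low dilution.
5. Correct for dilution and divide each result by its starting value to obtain recovery. Report anything beneath the working range as below the quantification limit.
6. If both endpoints are measurable, calculate the cells' contribution as one minus the ratio of recovery with cells to recovery without them. Otherwise, use an earlier time point.

A similar decline with and without cells would point to the serum, as expected. You can confirm this in separate cell-free wells given an ENPP1 inhibitor 30 minutes before the cGAMP. Then give the reviewer the starting dose and the measured final concentration.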